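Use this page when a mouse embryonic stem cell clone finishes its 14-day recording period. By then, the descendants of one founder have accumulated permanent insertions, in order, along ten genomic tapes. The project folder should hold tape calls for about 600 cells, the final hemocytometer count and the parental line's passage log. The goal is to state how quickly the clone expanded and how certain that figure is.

1. Run SciPhy in BEAST 2 with topology and node times both free. Never lock in a UPGMA topology for the editing model to re-date, because growth can come out over twice too high, perhaps because misplaced cells force early splits.
2. Set the origin to 14 days and permit tape-specific rates and unequal insertion probabilities, since the duration is known and editing is uneven.
3. When computing is scarce, multiply the branches of an order-aware UPGMA tree by 14/root height, then fit birth-death-sampling on those times. This preserves relative depths, though its interval excludes tree uncertainty and early saturation can spoil it.
4. Fit the sampling fraction, and repeat with it set to cells analyzed/final count. The counted value can bias growth, and the pair reveals that sensitivity.
5. Record r = birth − death with its interval, because the difference is identifiable even when the components are not.
6. Check exp(14r) against the hemocytometer and ln(2)/r against the passage log. This procedure has had little validation for growth, so investigate any large mismatch.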